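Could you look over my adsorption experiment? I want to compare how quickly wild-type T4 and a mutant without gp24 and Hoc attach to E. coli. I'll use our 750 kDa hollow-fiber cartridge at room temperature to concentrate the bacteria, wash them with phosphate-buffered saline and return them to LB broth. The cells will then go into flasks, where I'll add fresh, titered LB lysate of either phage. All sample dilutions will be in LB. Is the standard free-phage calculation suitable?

Yes, it is. The combination of that mutant and that cartridge caught my eye, because T4 without gp24 and Hoc loses more infectivity than other tested variants when the phage itself is concentrated by hollow fiber and exchanged into phosphate-buffered saline. In your design, only the bacteria take that trip. Both phages stay in broth and never enter the pump or fibers, so neither the equipment nor the wash gives you a reason to add controls.

Count the cells, warm them to the assay temperature and add phage at about one per hundred cells. Take samples every minute or so during the first several minutes, well before progeny appear. Dilute each immediately 100-fold into chilled LB to slow further attachment, pellet the cells and plaque the supernatant.

Plot the natural logarithm of the fraction of phage still free against time. Over the straight part of the curve, the adsorption constant is k = −slope/(cells per mL), in mL per minute. Run your usual independent replicates and compare k between the two strains as planned.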